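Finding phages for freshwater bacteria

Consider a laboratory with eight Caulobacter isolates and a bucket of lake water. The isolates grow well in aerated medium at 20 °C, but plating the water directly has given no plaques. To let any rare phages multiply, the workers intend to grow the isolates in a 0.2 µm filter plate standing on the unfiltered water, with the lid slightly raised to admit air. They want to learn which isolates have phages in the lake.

The raised lid is the weak point. Wells open to the air can lose liquid, and contact with lake water does not reliably restore it. Broth then yields fewer phages, while soft agar may yield none. Ventilation is also unnecessary as a rule, because phages pass through the membrane without wicking and aerobes can support enrichment in closed wells.

Begin by detaching the underdrain. Prepare each host in medium with 1 mM CaCl2, at about 10^5 CFU/mL for fast growers and more densely for slow ones. Dispense each in both broth and 0.5% agar, since agar benefits some phages.

Now apply adhesive PCR film, working it onto every rim until no gap remains and keeping force off the membranes. The film may act by stopping evaporation, drainage into the reservoir, or both. Breathable film permits both and should not be used without validation.

Lower the membranes onto the water in a tray, fit the tray's lid, and wind Parafilm around the joint. For these hosts, 68 hours at 20 °C and 100 rpm is a reasonable starting point.

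To harvest, stir 100 µL of phage buffer into each agar well. Move all enrichments into a new filter plate that retains its underdrain, centrifuge into a collection plate at 2,000 × g for 10 minutes, and test the filtrates for plaques.

Direct evidence on covers is limited to one phage and host, so verify the arrangement before screening. Use a reservoir containing a known phage at 10^6 PFU/mL and calculate:

Recovery = well titre ÷ reservoir titre

Values near one in host-free wells demonstrate passage, and values far above one with hosts demonstrate multiplication. The same test applies if a host grows poorly under film or shaking is omitted. Always compare starting and final volumes, and correct the seal on shrunken wells before accepting a negative result.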